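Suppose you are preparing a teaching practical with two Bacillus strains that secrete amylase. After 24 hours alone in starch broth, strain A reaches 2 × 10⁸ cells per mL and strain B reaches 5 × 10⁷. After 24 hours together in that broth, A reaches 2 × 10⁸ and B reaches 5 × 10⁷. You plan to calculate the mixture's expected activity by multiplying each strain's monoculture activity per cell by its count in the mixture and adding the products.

**1. When does this kind of calculation go wrong?**

It goes wrong when a per-cell figure is carried to a density at which it no longer holds. In starch-degrading Bacillus and Paenibacillus, secreted activity usually levels off or stays flat as final counts rise. When counts shift in coculture, scaling by them therefore predicts much worse than adding the monoculture rates.

**2. Is either figure being carried to a new density here?**

No. Each strain reaches the same density in the mixture as it does alone. Its predicted contribution is (monoculture rate ÷ monoculture count) × coculture count, and the two counts cancel. How activity behaves at other densities has no bearing on the answer, so there is no need to calibrate a density series.

**3. What should the class use as the expected activity?**

If the monoculture rates are a and b, the planned calculation gives a + b. That is the unweighted sum, which predicts well for Bacillus mixtures whose members grow on their own. Keep the per-cell calculation in the practical as planned.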